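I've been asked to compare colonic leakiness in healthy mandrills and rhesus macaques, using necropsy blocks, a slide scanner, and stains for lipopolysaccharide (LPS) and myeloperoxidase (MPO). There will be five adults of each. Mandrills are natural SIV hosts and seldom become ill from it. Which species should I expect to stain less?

I'd be ranking different kinds of thing by a number that more than one property can raise. The top scorer may just be rich in the wrong property. Image matching goes astray like this: a patch of slide mixing glass and tissue can beat the true location, because the score rewards correspondence regardless of meaning.

My extra contributors are retained LPS and resident cells. Healthy African green monkeys, also disease-resistant, outstain healthy rhesus and overlap some chronically infected ones, though their epithelium is continuous and their peripheral nodes nearly clean. Mandrills might look falsely leaky too, but I can't assume they share that baseline.

So I won't predict a direction, or rank barriers by these stains. I'll record them as separate baselines for judging later change. For the barrier itself, I'll measure percentage damaged length along three or four claudin-3-stained stretches, and look for LPS and E. coli in axillary nodes.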